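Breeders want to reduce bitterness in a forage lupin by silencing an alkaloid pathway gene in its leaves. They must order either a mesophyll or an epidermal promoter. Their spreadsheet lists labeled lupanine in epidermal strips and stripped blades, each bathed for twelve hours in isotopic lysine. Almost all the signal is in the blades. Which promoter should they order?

The usual approach is to follow the stronger signal and choose mesophyll, but this assumes that both preparations stay functional and retain their product. Lupin epidermis on its own loses almost all its alkaloids in hours.

If synthesis runs at rate S and loss has rate constant k, labeled product P follows dP/dt = S − kP and levels off at S/k. A large k makes P tiny even where S is high. The spreadsheet therefore cannot rank synthesis, and the breeders risk targeting the wrong cells.

Keep the epidermis attached instead. Stand detached leaves with their petioles in 5 mM labeled lysine, then peel and freeze at least three each at 0, 6, 10, 18 and 24 hours. Attachment adds transport to the equation, so seek an early lead in both P and 100 × P / (P + unlabeled product). Measure labeled lysine to check for unequal supply.

Expect the epidermis to lead, although evidence across cultivars is thin. Order the promoter once pathway transcripts in fresh tissues agree, since feeding cannot exclude rapid import.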